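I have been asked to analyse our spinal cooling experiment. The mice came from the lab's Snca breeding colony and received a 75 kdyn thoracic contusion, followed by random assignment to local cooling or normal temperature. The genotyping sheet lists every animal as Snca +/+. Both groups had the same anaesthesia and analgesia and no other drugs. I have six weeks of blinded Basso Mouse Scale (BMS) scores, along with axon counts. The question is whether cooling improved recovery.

The colony name makes me pause. Contused Snca knockouts can score about two BMS points below controls despite better axon sparing and normal activity, probably because surviving circuits lack dopamine drive. With knockouts, I would score both genotypes before and 15 minutes after a D1/D5 agonist. But these animals are all wild type, and neither group carries that hidden weakness, so no challenge is needed. I will compare the BMS curves with a repeated-measures model, read them as recovery in the usual way, and assess tissue protection from the axon counts.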